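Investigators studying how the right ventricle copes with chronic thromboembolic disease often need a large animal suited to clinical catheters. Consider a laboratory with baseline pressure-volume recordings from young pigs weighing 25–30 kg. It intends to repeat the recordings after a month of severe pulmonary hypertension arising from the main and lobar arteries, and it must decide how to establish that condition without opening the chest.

Success depends chiefly on the form of the embolus. Blood clot is broken down, and small particles pass into peripheral vessels, so both usually leave mean pulmonary artery pressure (mPAP) below 40 mmHg. Long silk threads lodge centrally and persist without adjuncts.

The operator injects sterile 15 cm threads of size 0 silk through a pulmonary arterial sheath, one per vigorous saline flush. A session generally requires 15–30. Three unilateral sessions are held seven days apart in left, right, left order, and the right cranial lobe is left perfused. Injection ceases when mPAP exceeds that session's limit of 40, 45 or 50 mmHg. Declining cardiac output, mean systemic pressure below 60 mmHg or complete occlusion requires an earlier stop. Acute deaths remain possible.

Four weeks after induction, mPAP should approach 50 mmHg. Since wedge readings may mislead, resistance is calculated as (mPAP − left ventricular end-diastolic pressure) / cardiac output, and should be roughly 10 Wood units. The ventricle is still compensated at this stage, so the preparation does not represent overt failure. Validation is limited and the best length is unknown, so laboratories should confirm their first cases by catheterization and necropsy.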